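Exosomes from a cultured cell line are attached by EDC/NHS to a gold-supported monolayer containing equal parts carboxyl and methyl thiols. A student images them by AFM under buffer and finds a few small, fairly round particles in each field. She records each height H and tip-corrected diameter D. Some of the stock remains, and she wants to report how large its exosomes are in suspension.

**1. Do the round profiles show that the exosomes survived intact?**

They do not, because fragments and small survivors also look round. She should plot H/D against the volume-equivalent diameter, (D²H)^(1/3), looking for a downward slope that reveals greater flattening of large particles. She should also examine the stock by electron microscopy to see whether a larger population has gone missing.

**2. Will calculating diameter from volume recover the original sizes?**

It will only if attachment preserves volume and samples the population fairly. This monolayer may rupture exosomes or capture them selectively, leaving even corrected diameters roughly twofold too low. Sparse fields are a warning of such losses.

**3. What should she do with the remaining stock?**

She should change the support. Fresh mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde generally retains more exosomes with less flattening, despite the polycation. Each coating and the sample, in amine-free buffer, need 30 minutes followed by a PBS rinse. Few data support this ranking, so agreement with electron microscopy should settle her choice.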